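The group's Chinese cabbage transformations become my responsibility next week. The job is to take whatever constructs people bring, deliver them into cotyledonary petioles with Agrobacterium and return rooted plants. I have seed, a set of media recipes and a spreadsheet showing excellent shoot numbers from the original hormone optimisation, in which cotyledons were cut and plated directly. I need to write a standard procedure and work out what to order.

None of the cotyledons in that spreadsheet was inoculated. Mine will be, and that alone could remove a third to two thirds of the shoots. It also pushes the best NAA concentration upward, so I cannot simply copy the recipe. I will compare the listed concentration with several above it on infected explants, leaving cytokinin alone.

The key purchase is tenoxicam, to quieten the plant's immune response. My instinct would be to add it when the bacteria go on, but it gives no advantage then or during shoot induction. It belongs in the germination medium, where I can hope for about four extra shoots for every ten I would otherwise get.

My procedure will run in this order.

1. I sterilise the seed and germinate it with 50 µM tenoxicam. No later plate contains the drug.
2. I remove the cotyledons and dip each petiole in Agrobacterium, at OD600 0.2, for about two seconds.
3. I allow three days of dark co-cultivation at 23 °C.
4. I induce shoots on cytokinin, the retuned NAA, silver nitrate and an antibiotic that controls the bacteria, using about ten explants per plate, 25 °C and 14 hours of light.
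5. Where a construct has RUBY or eYGFPuv, I pick red shoots or those fluorescing under 365 nm light, sparing them the added burden of kanamycin or hygromycin.
6. I count between days 25 and 30, then root and genotype positives, logging the parent explant so that I can spot possible duplicate events.

I should treat this as provisional. The evidence is slim, other doses and culture settings might do better, and the expected gain concerns shoots overall. I will compare tenoxicam with solvent in three sets of 50 explants apiece, keep an uninfected baseline, and report total and positive shoots per explant separately.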